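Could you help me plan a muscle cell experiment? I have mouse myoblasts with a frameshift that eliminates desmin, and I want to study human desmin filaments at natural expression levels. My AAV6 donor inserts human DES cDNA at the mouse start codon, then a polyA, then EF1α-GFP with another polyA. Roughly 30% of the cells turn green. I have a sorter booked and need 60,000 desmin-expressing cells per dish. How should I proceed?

Your green signal comes from EF1α, whereas desmin must come from the mouse promoter. These are separate transcription units, and the second may suppress the first even with a polyA between them. You could therefore sort a pure green population containing almost no desmin. Support for this failure is limited to a different gene, interference is only the suspected cause, and some two-cassette donors work well. This plan will tell you about yours.

1. Above all, prepare a version without EF1α. Remove the DES stop codon and follow it with P2A, GFP, WPRE and polyA, using homology arms near 850 bp. GFP will then be made only as desmin is translated.
2. Check that the complete AAV genome is under about 4.7 kb, since excess length costs editing efficiency.
3. Compare the old and new donors in your desmin-null cells. Run wild-type, unedited and donor-only samples beside them.
4. Before sorting, stain for desmin with an antibody recognising both species, and judge intensity against wild type. Calculate the background-corrected desmin-positive fraction over the green fraction. Rely on GFP only when the result approaches one.
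5. If it falls well short, assay the junctions by PCR or ddPCR with one primer outside the arm. Abundant correct integration without desmin means the construct must change, however many cells you collect.
6. Plate 60,000 divided by the desmin-positive fraction per dish. With the present donor, be prepared for that fraction to be almost zero.
7. Conserve AAV6 by titrating it in serum-free medium from two hours before electroporation, restoring serum about four hours after virus addition.
8. Examine filament formation in bulk and sorted cultures, since P2A leaves a short tail on desmin. Before fusion, bulk rescue should roughly match the corrected fraction.

Finally, confirm that wild-type cells express desmin at your sorting stage. A linked reporter stays dark while its host gene is silent.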